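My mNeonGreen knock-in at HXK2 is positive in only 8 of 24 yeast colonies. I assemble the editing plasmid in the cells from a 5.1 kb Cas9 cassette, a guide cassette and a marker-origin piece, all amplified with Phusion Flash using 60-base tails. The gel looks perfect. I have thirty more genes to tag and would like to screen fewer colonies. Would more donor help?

Before adding donor, find out whether the Cas9 piece still has its overlaps. One missing overlap changes its length by about 1%, too little for your gel, and cells that assemble a plasmid without Cas9 still survive selection.

Order roughly 20-base primers matching the very tips of all three fragments, and use them on dilutions of the purified products. The tailed primers are unsuitable because they would repair the tips. Include a blank and, if you have one, a verified assembled plasmid. If only that plasmid amplifies, the fragment probably has incomplete ends. If it also fails, troubleshoot the PCR. A positive means that at least some molecules are intact.

For any failure, return to the source template, switch to PrimeSTAR GXL and retest. Usable ends are worth some fidelity, though you should sequence plasmids you keep. Then combine about 50 fmol of each piece with 500–1000 ng of donor.

This remedy rests on little evidence, so confirm that the tagged fraction improves at HXK2 before scaling up. Some untagged colonies will remain.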